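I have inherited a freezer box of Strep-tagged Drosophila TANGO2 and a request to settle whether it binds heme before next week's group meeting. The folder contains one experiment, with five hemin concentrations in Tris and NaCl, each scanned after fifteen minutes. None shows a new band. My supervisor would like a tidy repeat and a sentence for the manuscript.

Repeating those scans would only tell me about the first fifteen minutes again. Hemin is ferric, and in this family its Soret peak can take over four hours to emerge. DTT can shorten the wait and increase the signal. That expectation comes largely from a single bacterial relative, so I need the fly protein's own time course.

I'll make two mixtures of 10 µM protein and 10 µM hemin, freshly dissolved in DMSO, and give one 5 mM fresh DTT. Each gets hemin-only and protein-only companions started at the same moment, since DTT in air can change heme by itself. Everything stays under foil at 20 °C. I'll scan 300–600 nm at the start, at thirty minutes, and every hour through hour six, then subtract the buffer-corrected companions.

If a peak grows near 412 nm, its plateau sets my incubation for a separate-tube titration, and I'll check it against a nonbinding protein. A DTT effect won't prove a preference for ferrous heme, because cysteine reduction could also explain it. For now, the manuscript can say only that no peak appeared within fifteen minutes without reductant.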